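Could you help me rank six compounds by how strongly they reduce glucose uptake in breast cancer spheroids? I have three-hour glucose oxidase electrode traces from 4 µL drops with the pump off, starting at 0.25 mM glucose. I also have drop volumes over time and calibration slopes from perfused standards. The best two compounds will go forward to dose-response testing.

Your electrode measures hydrogen peroxide, which can accumulate in stationary drops and make active spheroids look inhibited. Before ranking, repeat your conditions with an enzyme-free electrode and tissue-free drops. If peroxide is negligible and those drops read true, allowing for evaporation, use your slopes.

Otherwise, scale baseline-subtracted current by the fraction of volume remaining and fit a·exp(−kP·t) + c·exp(−kt). Obtain kP from peroxide alone with the pump off. Rank by k minus its tissue-free value, with the smallest indicating strongest inhibition. This approach is lightly tested, so confirm your finalists by glucose assay.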